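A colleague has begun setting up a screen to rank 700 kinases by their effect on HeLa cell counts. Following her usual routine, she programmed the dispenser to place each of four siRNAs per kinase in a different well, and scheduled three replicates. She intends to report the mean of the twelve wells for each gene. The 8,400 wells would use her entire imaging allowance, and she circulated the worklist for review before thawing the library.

Mix each kinase's four siRNAs equally in one well, at the total concentration you would use for one siRNA. Two independent runs then take 1,400 wells, and their averaged, plate-normalized scores should rank genes about as reproducibly as your design. Drop the third replicate if those agree, because repeats preserve sequence-specific off-target effects, the dominant error. Put the savings into fresh sequences for your strongest candidates. Some groups have done better with singles, so first compare both layouts on a sample of kinases, equally replicated, against independent siRNAs from a second supplier.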